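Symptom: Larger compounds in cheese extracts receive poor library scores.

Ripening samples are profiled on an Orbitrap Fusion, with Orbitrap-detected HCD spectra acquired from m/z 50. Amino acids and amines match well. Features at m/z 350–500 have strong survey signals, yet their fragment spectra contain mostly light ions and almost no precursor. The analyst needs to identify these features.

Check the first mass before lowering collision energy. A Fusion can lose sensitivity to fragments above roughly five times that value, so 50, although fine on a Q Exactive, weakens ions beyond about 250. Raise it to around 85 for general profiling, and capture smaller fragments in another scan from 50 for precursors below 250. Findings differ among labs, so run a heavy standard both ways with energy and ion filling unchanged. If its large fragments gain absolute intensity at 85, reacquire the extracts with that setting.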